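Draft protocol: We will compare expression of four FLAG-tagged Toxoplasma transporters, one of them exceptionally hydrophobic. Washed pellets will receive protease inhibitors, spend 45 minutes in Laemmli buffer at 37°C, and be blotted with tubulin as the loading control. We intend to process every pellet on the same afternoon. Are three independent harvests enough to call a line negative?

Comments: Proteolysis is the usual worry with unboiled samples, but your inhibitors address that. My concern is that every replicate shares one warming step. A customary temperature can remove a mixture's most delicate member while sparing the rest, and repetition reproduces the loss. Digests of the milk protein lactoferrin, for example, can lose antibacterial strength when heated to stop digestion, possibly because fragments clump, however well the replicates agree.

Your most hydrophobic transporter could likewise be scored negative three times while tubulin and the other three look normal. In malaria parasites, even 37°C in Laemmli buffer can hide such a protein, probably through aggregation. For Toxoplasma this is only a suspicion, so test it before fixing the replicate number.

1. Digest the first harvest with DNase I, then add an equal volume of room-temperature 2× Laemmli buffer.
2. Hold half at room temperature and half at 37°C for 45 minutes.
3. Blot equal amounts beside untagged parasites, including a long exposure.
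4. Process later harvests at whichever temperature gives each protein its clearest specific band.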